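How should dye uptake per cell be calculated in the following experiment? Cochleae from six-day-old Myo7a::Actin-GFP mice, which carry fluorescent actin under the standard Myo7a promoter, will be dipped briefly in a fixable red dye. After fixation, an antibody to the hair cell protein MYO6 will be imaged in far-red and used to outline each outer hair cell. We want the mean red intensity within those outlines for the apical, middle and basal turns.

Begin with how a cell enters the data. Suppose a turn contains N outer hair cells, and cell i has background-corrected dye intensity d(i). Let s(i) equal 1 if the cell is outlined and 0 otherwise. The measured mean is then

mean = sum of s(i) × d(i), divided by sum of s(i).

This represents the whole population when the outlining includes all cells, or a fair sample of them.

If GFP supplied the outlines, s(i) would depend on the Myo7a promoter. In this strain on day six, that promoter marks inner hair cells well but outer hair cells poorly, with weak apical labelling, scattered middle-turn labelling and practically none at the base. The basal denominator would approach zero.

Here the outlines come from MYO6, whose staining is steady along the neonatal cochlea and does not rely on the transgene. Thus s(i) is 1 for green and non-green cells alike, and the expression reduces to

mean = sum of d(i), divided by N.

Use this ordinary average for each turn in each animal, and compare the turns as intended.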